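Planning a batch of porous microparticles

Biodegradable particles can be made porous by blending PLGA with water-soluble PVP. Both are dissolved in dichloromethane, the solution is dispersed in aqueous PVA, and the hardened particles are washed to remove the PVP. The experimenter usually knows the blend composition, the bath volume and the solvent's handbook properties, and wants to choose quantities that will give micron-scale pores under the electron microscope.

A quick calculation from solvent solubility can put the oil volume two to three times too low. Water dissolves only about 1–1.5% dichloromethane by volume, and it seems logical to remain beneath that limit so that droplets set promptly. The largest pores, however, occur in a narrow band somewhat above it.

For a blend containing 20% PVP, an oil-to-water ratio of 1% tends to produce submicron pores. Micron-scale pores appear around 2–2.5%, and by 3% they are shrinking away. One unproven interpretation is that fast setting arrests PVP domains while they are tiny, whereas slow setting allows PVP to drain into the bath.

Begin with the rule that oil volume equals 0.02 × bath volume. Thus 25 mL of bath takes 0.5 mL of a 200 g/L polymer solution. Since errors in either direction look alike, examine particles made at 1.5%, 2%, 2.5% and 3% before varying the composition. Support for the band is limited, and this check should be repeated after any change in polymer grade, concentration, mixing or evaporation.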